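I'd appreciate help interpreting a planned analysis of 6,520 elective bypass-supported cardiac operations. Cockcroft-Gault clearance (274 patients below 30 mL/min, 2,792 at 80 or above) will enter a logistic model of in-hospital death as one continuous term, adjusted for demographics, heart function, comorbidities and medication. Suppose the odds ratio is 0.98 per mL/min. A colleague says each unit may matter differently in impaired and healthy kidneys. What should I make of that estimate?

Treat 0.98 as an average slope showing that lower clearance goes with higher mortality. Your colleague is probably right, and you should not apply that figure across the whole range without examining the shape.

A single continuous term forces every mL/min to have the same effect on the log odds. Your estimate means roughly 22% higher odds of death for each 10 mL/min decrease, whether from 120 to 110 or from 30 to 20. Yet the first is a loss of about 8% in someone with ample reserve, while the second removes a third of the remaining function. Fluid overload, acidosis, anaemia and drug accumulation become important mainly at low clearance. High Cockcroft-Gault values can also reflect obesity or low muscle mass, so they need not bring any further protection.

The likely relationship is therefore steep at the low end and flatter at the high end. That matters in your cohort because about 43% of patients are at 80 or above, where there may be little gradient, and only about 4% are below 30. That small group will contribute more than its share of deaths, but one line still has to compromise between the regions. It will probably understate the gradient in severe impairment and overstate it among healthy kidneys. Neither covariate adjustment nor a narrow confidence interval corrects a wrongly specified shape.

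Fit clearance as a restricted cubic spline with three or four knots, keeping the same covariates, and compare it with the linear model. Plot adjusted risk with confidence limits, and report odds ratios at clearances such as 20, 30, 45 and 60 against a reference of 90 mL/min. If the curve is close to straight on the log-odds scale, 0.98 is a fair summary. If it bends, make the curve your main result.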